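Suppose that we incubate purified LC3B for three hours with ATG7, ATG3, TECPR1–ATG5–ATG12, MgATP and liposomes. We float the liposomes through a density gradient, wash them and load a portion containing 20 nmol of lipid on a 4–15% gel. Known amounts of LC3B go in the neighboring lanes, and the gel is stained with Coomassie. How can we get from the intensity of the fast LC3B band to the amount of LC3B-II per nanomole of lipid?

A band's intensity arises from all the stained protein that migrates to that position. Within the linear range of the stain, the background-corrected fast signal is therefore

F = k(L + S),

where k is the signal per picomole, L is the LC3B-II loaded and S is any other LC3B running with it.

S matters when a whole TECPR1 reaction is loaded. ATG7 and ATP generate a soluble form of LC3B that runs with LC3B-II, so F/k then overstates L.

These lanes, however, contain floated, washed liposomes. LC3B-II travels with the membranes, while the soluble form stays behind with the other free protein. Thus S is effectively zero, and

L = F/k.

To find k, plot the background-corrected intensities of the standards against the picomoles loaded and take the slope. Dividing L by the lipid in the lane then gives

pmol LC3B-II per nmol lipid = F/(20k).

Measure the fast band in the ordinary way, count all of it as LC3B-II and report this ratio.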